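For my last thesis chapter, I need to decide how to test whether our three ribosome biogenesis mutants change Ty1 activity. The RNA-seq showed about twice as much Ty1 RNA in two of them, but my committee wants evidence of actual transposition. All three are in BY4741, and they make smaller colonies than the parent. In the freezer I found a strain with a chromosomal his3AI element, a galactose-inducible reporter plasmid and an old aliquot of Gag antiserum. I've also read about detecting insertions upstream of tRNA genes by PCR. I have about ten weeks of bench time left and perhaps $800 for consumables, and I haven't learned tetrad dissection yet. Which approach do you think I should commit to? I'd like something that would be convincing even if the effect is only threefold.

Commit to the chromosomal his3AI strain and remake your mutations in it by transformation, which avoids tetrads. Its native promoter matters, since galactose induction could mask your RNA effect.

- In weeks 1 to 4, amplify each deletion cassette (assuming kanMX knockouts) with 300 bp flanks, transform, and verify two isolates each. Include spt3 as a negative control.
- In weeks 5 to 8, run three experiments with nine cultures per strain, always alongside the parent. Grow at 20°C from 5,000 to about 10⁷ cells/mL, giving slow growers extra time to match doublings. Plate immediately, since saturation or regrowth can lower His+ frequency, perhaps unequally between strains. Compare median His+ colonies per viable cell, using larger cultures if counts are low. This should resolve threefold within budget.
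- Keep the last fortnight for repeats at a second harvest density and a Gag western.

If construction stalls, use the tRNA PCR on your existing mutants grown at 20°C, though it's only semiquantitative.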